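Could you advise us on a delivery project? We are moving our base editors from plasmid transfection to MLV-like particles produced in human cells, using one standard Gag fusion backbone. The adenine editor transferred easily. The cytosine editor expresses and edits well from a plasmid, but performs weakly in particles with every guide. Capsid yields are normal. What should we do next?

Check packaging before altering the enzyme. Your editor is now translated together with Gag, whose native coding sequence can limit supply even in a backbone that suits another cargo. Helper alone can give normal capsid yields.

Resynthesize just the fusion's Gag with human-optimized codons encoding the same protein. Produce original and recoded particles together, determine editor-to-p30 ratios by ELISA, and compare dose-matched editing site by site. If both improve, keep the recoded version. Expect around twice the cargo for AncBE4max. For other editors the benefit is untested, so let your measurements decide.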